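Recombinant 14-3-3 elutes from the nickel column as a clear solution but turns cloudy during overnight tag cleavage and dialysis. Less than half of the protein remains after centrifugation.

My best bet is nickel that has leached from the column. As the imidazole dialyses away, the metal can bridge His tags and aggregate the protein, and DTT makes matters worse by forming a brownish precipitate with it. Add 1 to 2 mM EDTA to the fractions as they elute, before any reducing agent, or desalt them straight away. TEV and 3C tolerate EDTA, but remove it before the reverse nickel step.

Next I'd suspect the buffer and protein concentration. 14-3-3 is normally very soluble, but its pI is below 5, so acidic or very low salt buffers can bring it down. Dilute to 1 to 2 mg/mL and dialyse at 4 °C against 25 mM HEPES pH 7.5, 200 mM NaCl, 5% glycerol and 0.5 mM TCEP, which also guards against cysteine oxidation. Check the pH of your elution buffer after adding the imidazole.

The third possibility is that cleavage releases poorly folded protein, particularly if you have a mutant, a truncation or a solubility tag such as MBP. In that case, express overnight at 18 °C and recheck the construct boundaries.

To tell these apart, run your existing pellet and supernatant on a gel, which will show whether you are losing cleaved protein, uncleaved protein or protease as well. Then dialyse four small aliquots overnight: one as usual, one with EDTA, one diluted in the new buffer and one without protease. Spin them and compare the supernatants on a gel. Rescue by EDTA points to nickel, rescue by the new buffer points to the conditions, and loss only with protease implicates cleavage or the protease stock.

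If it still precipitates, cleave on the column with a resin-compatible buffer, or keep the tag, which is fine for many binding assays. Your surviving protein is probably usable if it gives a clean dimer peak near 60 kDa on gel filtration. I wouldn't bother refolding the pellet.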